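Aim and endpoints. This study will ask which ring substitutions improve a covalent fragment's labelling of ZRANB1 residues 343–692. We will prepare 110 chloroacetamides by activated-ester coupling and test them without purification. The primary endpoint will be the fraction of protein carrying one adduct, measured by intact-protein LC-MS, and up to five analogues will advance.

The customary workflow destroys surplus ester with hydroxylamine, but this ZRANB1 construct loses its MS signal with libraries treated that way, leaving no endpoint to measure. The evidence is practical screening experience and not a controlled test. We will omit the quench, even though several related enzymes tolerate it.

Each reaction will contain 20 µL of 10 mM amine in DMSO and 20 µL of DMSO holding N-(chloroacetoxy)succinimide (2 equivalents) and diisopropylethylamine (3 equivalents). After an LC-MS conversion check at 1 hour, products at 50 µM will meet 0.5 µM protein for 24 hours at 4 °C in 25 mM HEPES pH 7.5, 50 mM NaCl. Controls will be DMSO alone, reagents alone and the parent fragment.

Because residual ester can acylate protein amines and may raise apparent labelling, results will not be compared with quenched datasets. Compounds giving multiple adducts will be excluded. Of those exceeding the parent on ZRANB1, the best five will be purified and retested, and will advance if their labelling holds.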